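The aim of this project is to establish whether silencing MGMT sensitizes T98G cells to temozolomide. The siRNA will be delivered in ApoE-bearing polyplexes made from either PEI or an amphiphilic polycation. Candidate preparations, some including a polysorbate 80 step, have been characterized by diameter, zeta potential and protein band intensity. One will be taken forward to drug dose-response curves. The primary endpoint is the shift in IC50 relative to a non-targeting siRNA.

Carrier selection will precede any IC50 analysis and will rest on uptake and knockdown. Ranking by the existing measurements would favour polysorbate-precoated polyplexes, which can bind more ApoE and appear physically sound yet scarcely enter cells. An unchanged IC50 would then be misread as evidence that MGMT is irrelevant.

Candidates will therefore be prepared without surfactant. After 30 minutes of complexation in 10 mM HEPES (pH 7.2), they will receive ApoE for one hour at room temperature, titrated around the unoptimized starting value of 12.5 µg/mL.

Internalization will be measured by trypan-quenched flow cytometry after a 24-hour serum-free exposure. Each candidate will be compared with its volume-matched uncoated counterpart and with free siRNA. We anticipate a marginal increase for PEI and a larger one for the amphiphilic polymer, although support for this is limited.

Because higher uptake does not guarantee silencing, only a preparation that lowers MGMT relative to the non-targeting control will advance. If none does, we will report delivery failure and leave the sensitization question open.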